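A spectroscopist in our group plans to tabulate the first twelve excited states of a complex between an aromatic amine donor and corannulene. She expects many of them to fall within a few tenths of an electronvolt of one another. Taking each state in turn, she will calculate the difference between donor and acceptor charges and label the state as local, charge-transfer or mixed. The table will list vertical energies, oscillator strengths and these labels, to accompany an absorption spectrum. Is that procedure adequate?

Yes, it is. A crowded donor–buckybowl spectrum does call for care when the goal is a recombination coupling. Two-state and multistate fragment charge difference can then disagree by one or two orders of magnitude, although experience differs among laboratories. Anyone who needs that coupling should compare the schemes on their own complex and try a few additional states.

Her table, however, contains no couplings. Its labels describe the adiabatic states, the same states whose energies and oscillator strengths she will list. Each state's charge difference is an expectation value that already reflects whatever local and charge-transfer character the calculation has mixed into it. A multistate transformation would produce different, charge-localized states that no longer correspond to her rows.

She should use the same fragment definitions and population scheme throughout. A charge difference near zero marks a local excitation, a magnitude near two marks transfer of one electron, and an intermediate value marks a mixed state. She can go ahead and label the states one at a time, printing each value beside its label.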